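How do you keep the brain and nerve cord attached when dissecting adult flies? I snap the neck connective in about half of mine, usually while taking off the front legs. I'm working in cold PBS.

Cut the front legs off with fine spring scissors instead of pulling them. Their nerves run straight into the front of the nerve cord, so every tug loads it right beside the connective. Without scissors, hold the leg base with one pair of forceps and break the leg off against it with the other.

Dip the fly in ethanol for about 30 seconds to dewax it, rinse, and pin it ventral side up through the abdomen in cold PBS on Sylgard. Trim the legs and wings, then open the ventral thorax from back to front with shallow bites. Free the cord from the muscle and internal cuticle struts, cutting its nerves as you go. Next remove the proboscis and peel away the head capsule, pulling your forceps against each other so that no force reaches the neck. Leave the cuticle collar until last, and split it open before lifting anything out.

If they still snap, check that your forceps tips meet, then try fixing flies with the thorax opened in 4% paraformaldehyde for about 20 minutes and rinsing before you finish. Fixed tissue is tougher, although muscle can be harder to clear.

Transfer the finished preparations with a wide-bore tip rinsed in PBS with Triton or BSA, because lifting them through the surface with forceps can snap an intact connective.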